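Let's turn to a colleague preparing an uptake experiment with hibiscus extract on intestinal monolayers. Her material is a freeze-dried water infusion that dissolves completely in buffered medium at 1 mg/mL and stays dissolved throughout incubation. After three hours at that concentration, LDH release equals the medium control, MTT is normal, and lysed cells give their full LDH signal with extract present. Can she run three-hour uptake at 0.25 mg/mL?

A top dose speaks for lower ones when actual exposure rises with the amount added. That can fail with ethanolic extracts diluted into medium, where harmful constituents may precipitate at high doses and leave the worst leakage further down. There you would test a dilution series and check solubility.

But her water extract stays fully dissolved. A quarter of the concentration means a quarter of the exposure, and her assay detects leakage properly. The ordinary reading is therefore reasonable. She can go ahead at 0.25 mg/mL with her usual controls.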